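Read the assay hastily and you would say that the kinase aPKC hardly needs regulators to leave its substrate, since ATP alone separates the purified pair. But purification has probably removed ADP, which ordinarily holds things up. Restore it, and the regulators matter. What seemed a property of the molecule reflected how it was obtained.

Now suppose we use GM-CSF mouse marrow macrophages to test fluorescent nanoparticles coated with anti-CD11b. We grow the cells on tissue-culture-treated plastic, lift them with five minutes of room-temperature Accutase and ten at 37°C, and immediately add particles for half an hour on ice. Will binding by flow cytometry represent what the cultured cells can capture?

Again we are testing something only after freeing it from its surroundings, and the act of freeing can carry off unprotected parts. Our isolation is the digestion, and our ADP is the particles' docking site. This harvest reduces CD11b antibody staining, probably by proteolysis. I would therefore expect binding to read low, and we might discard a good formulation, although the effect on particles needs checking.

We cannot pipette the missing site back, as we could a nucleotide. Since warm Accutase costs CD11b signal, digest for just ten minutes at room temperature, where staining stays comparable to an EDTA harvest. Gently scrape off the holdouts and pool everything cold. Then compare particle binding on live cells with a dish scraped after 15 minutes in EDTA on ice. The two should agree.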